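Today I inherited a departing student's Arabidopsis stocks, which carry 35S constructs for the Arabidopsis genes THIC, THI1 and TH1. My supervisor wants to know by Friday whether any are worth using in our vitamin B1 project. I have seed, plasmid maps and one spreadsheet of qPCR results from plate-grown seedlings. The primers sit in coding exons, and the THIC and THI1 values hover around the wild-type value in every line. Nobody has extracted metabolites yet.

Flat values like these can arise when transgene RNA rises and native RNA falls, since exon primers count both. Thiamin pyrophosphate (TPP) represses native THIC through its riboswitch, and THI1 seems to drop too, without having one. These seedlings could therefore contain upwards of ten times the normal free thiamin. Inactive transgenes could give the same spreadsheet.

To distinguish the two, I need primers for transcribed, construct-only regions on the maps, with no signal in wild type. I'll calibrate those to a weak confirmed overexpressor, so I cannot subtract them from totals calibrated to wild type. Native repression is only an inference, which I can check with native-only untranslated regions.

I'll resow and take RNA and metabolites from the same plates at one set hour. LC–MS/MS must resolve thiamin, its monophosphate and TPP, because TPP dominates total B1 and could obscure a large gain in free thiamin.

On Friday I'll recommend keeping everything, since the transgenes may be working and thiamin may be high, subject to those measurements.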